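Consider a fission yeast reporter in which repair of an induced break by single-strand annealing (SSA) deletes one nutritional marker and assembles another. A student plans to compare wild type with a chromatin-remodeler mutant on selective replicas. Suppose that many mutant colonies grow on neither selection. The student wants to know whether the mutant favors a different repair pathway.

Question 1. Do these colonies demonstrate end joining?

They do not. In fft3Δ with the HO-cut reporter that loses his3+ and rebuilds LEU2, most or all such colonies hold the SSA product, and why they fail on selection is unknown. Labeling them end joining understates SSA and mimics a change of pathway. In a similar mutant, SSA is the best bet, but it needs confirming.

Question 2. What evidence identifies their pathway?

The junction does. Purify 10–20 double negatives per strain from nonselective plates, then sequence the assembled marker and break site beside parental and marker-positive controls. An assembled marker lacking the intervening DNA identifies SSA. End joining requires an observed junction, and clones that do not amplify remain unassigned.

Question 3. Which number should be compared between strains?

Use S + fD, where S is the plate SSA count, D is the double-negative count and f is the SSA fraction in a representative sequenced sample. Give f a binomial interval and correct for uninduced background. The student should compare this total as a share of each strain's colonies.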